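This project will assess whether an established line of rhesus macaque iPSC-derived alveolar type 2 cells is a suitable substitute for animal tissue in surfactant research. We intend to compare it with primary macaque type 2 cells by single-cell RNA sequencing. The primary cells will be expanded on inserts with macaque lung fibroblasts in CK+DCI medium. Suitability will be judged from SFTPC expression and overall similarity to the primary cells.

The derived cells will be grown without fibroblasts as our starting condition, even though the primary cells have feeders. In the human SPC2-ST-B2 line, MRC5 fibroblasts in CK+DCI lower SFTPC and bring out a KRT17-high subset within a week. Whether macaque cells do the same is unproven, but automatically matching the cultures could lead us to reject a useful line.

Before any matched coculture is admitted to the analysis, we will divide one suspension of derived cells between inserts with and without the macaque fibroblasts. On day seven, we will measure SFTPC and KRT17 by qPCR in EPCAM-sorted cells. Matching will be acceptable only if both derived and primary cells retain their identity with feeders.

We will provisionally plate primary cells 21 days and derived cells seven days before capture, adjusting this human schedule to macaque growth. We will sequence live epithelial cells without selecting for SFTPC, include uncultured cells from the same animals, and report the differences in feeders and duration. Unless the check supports matching, suitability will be decided from the feeder-free cultures.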